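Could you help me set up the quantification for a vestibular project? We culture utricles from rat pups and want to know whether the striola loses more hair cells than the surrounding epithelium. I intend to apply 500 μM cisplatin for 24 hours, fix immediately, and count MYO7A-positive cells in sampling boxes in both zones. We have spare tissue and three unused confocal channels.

Your dose and timing match conditions under which neonatal mouse cochlear hair cells stay intact but lose almost all MYO7A staining, probably through reduced protein synthesis. That evidence does not cover rat utricles, so test for it first. Otherwise, a zone that merely fades more could seem more vulnerable.

1. Fill the free channels with phalloidin, Hoechst and an antibody to cleaved caspase-3.
2. Image from the bundles down through the supporting cell nuclei at fixed settings, then add a high-gain MYO7A scan.
3. Accept any bundle or cuticular plate over an intact nucleus as a hair cell, even without visible MYO7A. List cells with fragmented nuclei or caspase signal as dying, checking their layer in side views.
4. Count MYO7A-positive cells in the same boxes. The totals should match in untreated utricles, and a lower marker count after cisplatin indicates fading.
5. Give your spare treated utricles 24 hours in drug-free medium. Brighter staining with unchanged structural counts would confirm that the fading is reversible.

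Base the regional comparison on structural counts per unit area, each relative to the same zone in controls.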